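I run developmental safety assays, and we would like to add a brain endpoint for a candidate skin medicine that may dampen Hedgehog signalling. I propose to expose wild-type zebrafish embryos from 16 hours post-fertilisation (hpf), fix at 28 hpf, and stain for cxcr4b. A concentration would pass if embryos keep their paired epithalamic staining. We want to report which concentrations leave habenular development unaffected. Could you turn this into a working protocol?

Your pass rule could clear a harmful concentration, so the main change is to collect later. At 28 hpf, paired cxcr4b patches appear even in smoothened mutants, although losing smoothened removes later habenular markers. The patches probably belong to the pineal. Recognisable habenular expression at that age is at most a few left-sided cells, even in healthy embryos.

The persistence of the patches is known from smo b641 mutants and has not been shown for your compound, but you cannot assume that an early reading is safe. Later scoring does detect habenular loss when cyclopamine blocks Hedgehog from 16 hpf. Proceed as follows.

1. Divide each clutch among your test concentrations, a vehicle control and a cyclopamine positive control. Start exposure at 16 hpf, with enough embryos for two collections.

2. Fix the first set at 36 hpf. Match treated and control embryos by developmental stage, because a compound that merely slows growth can appear to remove the habenulae.

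3. Perform a standard single-probe cxcr4b in situ, processing all groups together.

4. Check that the stain worked. Vehicle controls must show habenular signal, and treated embryos must show signal in the eye, even if it is fainter. Repeat the stain if either is missing.

5. Score the left and right lateral habenular domains, keeping the pineal between them out of the score. Record each as normal, reduced or absent. The middle category matters because loss can be partial, as it can be with later cyclopamine treatment.

6. Fix the second set at 48 hpf and stain for brn3a, which marks habenular neurons. Use the tectum as the staining control, and include the groups whose cxcr4b looked normal.

Pass a concentration for this endpoint only when both habenular cxcr4b at 36 hpf and habenular brn3a at 48 hpf match the vehicle controls.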